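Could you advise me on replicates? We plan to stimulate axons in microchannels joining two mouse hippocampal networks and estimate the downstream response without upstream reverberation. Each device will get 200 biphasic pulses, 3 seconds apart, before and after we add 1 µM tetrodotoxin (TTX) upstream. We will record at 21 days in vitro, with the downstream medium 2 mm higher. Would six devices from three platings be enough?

The usual concern is variation between cultures, but each of your devices supplies its own baseline, which takes care of much of that.

I would look first at your silencer, which can also shut down the pathway you are testing. Whenever an inhibitor can act on both its target and a probe right beside it, the result depends on nearly perfect confinement. Any spread biases every replicate in the same direction.

Your probe is the stretch of axon in the channels, and it needs the sodium channels that TTX blocks. With 1 µM upstream, expect to lose roughly nine in ten evoked downstream responses, even against a counterflow calculated to exclude the drug. It probably reaches the stimulated segments anyway. Spontaneous downstream firing stays normal, so six devices could agree nicely and persuade you that most of the response came from upstream reverberation.

Before settling the number, replace TTX with synaptic blockade, which leaves axons excitable. Record the baseline, add CPP and CNQX upstream at 50 µM each, and keep your 2 mm height difference. Discard the first 20 minutes, repeat the train, and count spikes 10–300 ms after each pulse in both chambers. Upstream responses should vanish while downstream ones persist. Pilot this alongside a sham medium exchange, and calculate your replicates from the spread of the paired differences under CPP and CNQX.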